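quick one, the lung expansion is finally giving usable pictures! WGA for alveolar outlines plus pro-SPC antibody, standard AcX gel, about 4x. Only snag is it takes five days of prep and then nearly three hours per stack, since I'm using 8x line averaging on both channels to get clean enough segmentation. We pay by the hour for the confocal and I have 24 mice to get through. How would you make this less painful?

Cut the averaging first, since 2x should bring each stack down to about 45 minutes. Image one field at 1x, 2x and 8x and compare the final measurements after light denoising. Alveolar outlines rarely need fine sampling either, so try 0.5 to 1 µm pixels and 2 µm steps in the gel, with the pinhole near 1.5 Airy units. Scan bidirectionally, and collect both channels together if bleed-through allows.

If weak WGA is forcing the averaging, it may be washing out, having few lysines for AcX to anchor. This varies between labs, so compare your stain with biotinylated WGA, adding acrylamide-modified streptavidin before gelling and biotin dye after digestion. A spinning disk is also worth trying, and if you only need airspace sizes and cell counts, unexpanded sections should do.

Prep six to eight mice at once with experimental groups mixed, stagger the batches, and lock the settings before starting the cohort.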